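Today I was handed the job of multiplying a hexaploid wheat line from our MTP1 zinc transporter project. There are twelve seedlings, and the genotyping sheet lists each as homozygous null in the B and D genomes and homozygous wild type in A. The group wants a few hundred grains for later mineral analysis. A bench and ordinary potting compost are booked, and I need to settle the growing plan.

I will pot them in the ordinary compost, feed them normally and let them self.

The gene name made me pause, because wheat with no functional MTP1 can be completely sterile in unsupplemented compost. Its nodes stop holding back surplus zinc, which then damages both male and female organs. Even halving soil zinc fails to restore selfed seed. For such plants I would wash the roots and use sand and perlite, fed with 0.005 µM zinc.

My seedlings, however, have both A-genome alleles intact, and one functional allele is enough for fertility in compost. Restricting zinc would add work without solving any problem. Since all three loci are homozygous, selfing will not throw complete knockouts either.

So I will label the pots, bag the ears before flowering to keep the line pure, and harvest each plant separately when ripe. Twelve plants should comfortably cover the request. I will also record the compost batch and fertiliser, because whoever analyses the minerals will need to know what the plants received.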